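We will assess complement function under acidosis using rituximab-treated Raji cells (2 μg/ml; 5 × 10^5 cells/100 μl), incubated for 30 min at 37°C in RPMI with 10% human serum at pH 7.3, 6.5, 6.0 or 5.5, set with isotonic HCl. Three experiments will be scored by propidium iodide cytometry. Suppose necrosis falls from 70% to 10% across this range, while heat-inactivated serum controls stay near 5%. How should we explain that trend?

The heat-inactivated controls do much of the work here. They stay near 5% throughout, so acid alone is not measurably killing the cells in 30 minutes, and the excess death requires heat-labile serum activity, which with rituximab on Raji cells means complement. Subtracting background, specific lysis falls from about 68% to about 5%.

One concern is that acid might hide dead cells from the assay. Propidium is permanently charged and still binds DNA well at pH 5.5, so it is very unlikely to miss six of every seven dead cells. Lysed cells can slip out of a tight scatter gate, but that would mostly understate killing at pH 7.3, where lysis is greatest.

Another is that acid might reduce rituximab binding. At 2 μg/ml you may not be saturating CD20, and lysis depends steeply on antibody density, so some contribution is possible. However, these conditions are far milder than the pH of about 3 usually used to strip antibodies, and wholesale loss is unlikely. Staining for bound rituximab at each pH would size that contribution.

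Finally, bicarbonate-buffered RPMI drifts as CO2 escapes after HCl addition. That would tend to lessen the acidity and understate the effect, so it cannot explain the trend, although end-of-incubation pH readings will make your axis more accurate.

I would explain the result as acidosis inhibiting rituximab-triggered, complement-dependent lysis, almost completely by pH 5.5. The likeliest basis is less efficient classical pathway activation and convertase activity, since these protein interactions and serine proteases work best near neutrality. The data do not identify the affected step or show that complement is permanently damaged. Measuring C1q, C4b, C3b and C5b-9 deposition would locate the block, and testing acidified serum after returning it to pH 7.3 would show whether it is reversible.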